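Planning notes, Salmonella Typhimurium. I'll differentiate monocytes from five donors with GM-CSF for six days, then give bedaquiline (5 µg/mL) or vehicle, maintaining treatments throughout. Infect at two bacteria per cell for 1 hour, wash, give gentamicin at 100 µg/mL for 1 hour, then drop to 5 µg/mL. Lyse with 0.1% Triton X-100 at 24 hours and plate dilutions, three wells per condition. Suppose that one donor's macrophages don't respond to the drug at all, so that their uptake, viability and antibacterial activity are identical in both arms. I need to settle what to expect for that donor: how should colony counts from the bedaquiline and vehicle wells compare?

Let's follow one bacterium through a bedaquiline well. It spends up to an hour in drug-containing medium, enters a macrophage, and lives in a vacuole until lysis. Bedaquiline is a lipophilic weak base that accumulates in acidic compartments, so exposure there could exceed 5 µg/mL. Could it lower our counts directly, with no help from the host?

For that, it would have to appreciably slow or kill Salmonella. But bedaquiline is highly selective for mycobacterial ATP synthase, and our bacterium has a poorly matched target, an outer membrane and efflux pumps. Much of the accumulated drug is also protonated or held in host lipid. Direct inhibition is therefore unlikely to matter.

At 24 hours, our bacterium meets Triton and whatever drug the macrophages release. Carryover could suppress colonies of a susceptible organism, but Salmonella tolerates brief exposure to 0.1% Triton, and we then dilute a drug to which it is already insensitive. It should form a colony equally well from either arm.

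For this donor, we should expect essentially equal colony counts, with a bedaquiline-to-vehicle ratio near one, within ordinary well and plating scatter.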